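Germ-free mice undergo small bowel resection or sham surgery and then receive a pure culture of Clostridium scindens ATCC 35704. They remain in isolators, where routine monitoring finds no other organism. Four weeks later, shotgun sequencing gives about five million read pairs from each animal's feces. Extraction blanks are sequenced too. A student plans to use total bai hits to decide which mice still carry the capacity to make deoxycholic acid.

**1. How do the bai hits in these samples arise?**

Fecal DNA is broken into fragments, and a fragment counts as a hit when it resembles a reference gene. In a mixed community, hits can come from the real pathway or from related enzymes in other bacteria. That is the likely reason why stool from short bowel patients can show baiA, baiB, baiCD, baiF and baiH with almost no secondary bile acids, and why calls in those patients should rest on baiE. These mice, however, were germ-free and received a single known producer. No other bacteria are present to contribute hits.

**2. Is the student's plan sound, and how should it be carried out?**

Yes, it is sound, because resection alone does not create misleading matches. The student should trim the reads, remove mouse sequences and duplicates, and map the rest to the complete genome of the inoculated strain. Using the whole genome lets reads from its other genes settle in their proper places. Next, the student should count uniquely mapped fragments in the eight bai operon genes, add them up, and express the total per million sequenced pairs. A mouse is positive when its total clearly exceeds the blanks and the reads are spread across the operon. No gene needs a deciding vote, and references from other species would add nothing, because the only possible carrier is already represented exactly.

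**3. What can be concluded from the totals?**

A positive shows that the animal carries the genes for the pathway. Establishing how much deoxycholic acid it makes requires a chemical measurement. For a negative, the student should state the detection limit. Expected fragments are roughly read pairs × the strain's share of reads × target length / genome length. With five million pairs, a 0.1% share, about 9 kb of target and a genome near 3.6 Mb, roughly a dozen fragments are expected. Much sparser colonization could be missed.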